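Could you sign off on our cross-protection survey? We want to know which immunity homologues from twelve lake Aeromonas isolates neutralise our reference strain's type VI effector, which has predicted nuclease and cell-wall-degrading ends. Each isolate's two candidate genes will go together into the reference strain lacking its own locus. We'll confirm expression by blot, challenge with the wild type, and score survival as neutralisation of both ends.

Before you start cloning, consider what survival is being asked to prove. You are crediting two safeguards for one good outcome, without knowing that both hazards apply. If the subject is naturally untouched by one hazard, any safeguard against it will pass, including a useless one.

Should your reference strain tolerate the wall-degrading end, every cassette that blocks the nuclease will look fully protective. You would overstate cross-protection and learn nothing about the second immunity family. Expression blots wouldn't expose that.

An Aeromonas strain can survive delivery of its own functional toxin domain even after losing the immunity gene. We don't know why, or how commonly, so first challenge your empty-vector prey with each secreted single-toxin truncation. If both kill, go ahead.

Otherwise, repeat the mapping in a susceptible second species. Try E. coli, checking the wall enzyme by periplasmic expression. Find your attacker's other effectors by comparing its secretome with that of a secretion-deficient mutant, as some may be encoded far from the secretion genes. Delete them and the native copy of yours, keeping immunity and structural genes, and confirm Hcp secretion without residual killing. Add back each truncation, establish which reference gene blocks which end, and only then score the twelve cassettes in that prey.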